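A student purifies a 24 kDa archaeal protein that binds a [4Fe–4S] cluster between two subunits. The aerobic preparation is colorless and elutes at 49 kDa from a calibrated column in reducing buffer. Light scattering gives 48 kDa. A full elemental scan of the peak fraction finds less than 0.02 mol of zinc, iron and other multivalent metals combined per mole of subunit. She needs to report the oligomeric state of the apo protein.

**1. Compare the metal content with what a bridge between the subunits would require. Is there enough?**

No. One bridging ion per dimer requires 0.5 mol of metal per mole of subunit. With less than 0.02, metal could link at most about 4% of the chains, whereas the whole peak is dimeric. The analysis was made on the very fraction that was sized.

**2. When would the size of a colorless preparation be misleading?**

It can mislead when an intersubunit cysteine site has picked up an invisible ion, such as zinc, during expression or purification. Reductant leaves that link intact, so monomers can travel as pairs. With unknown metal content, she would withhold judgment until she had tried strong chelation, a cysteine-to-alanine mutant and cluster reconstitution. Her sample is already known to be essentially free of metal, so there is nothing to strip.

**3. What should she report?**

She should divide 48 by 24 and report an apo dimer at the concentration and in the buffer tested. The reducing conditions exclude disulfides, and light scattering excludes an elongated monomer. The ordinary reading stands.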